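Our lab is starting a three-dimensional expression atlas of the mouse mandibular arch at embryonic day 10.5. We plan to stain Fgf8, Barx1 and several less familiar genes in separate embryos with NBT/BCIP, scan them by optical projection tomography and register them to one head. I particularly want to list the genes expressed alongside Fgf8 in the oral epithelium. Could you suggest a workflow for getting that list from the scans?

Test the epithelial boundary before listing intersections. In chick wing buds, dark Fgf8 stain from the thin ridge maps into mesenchyme after warping and falsely overlaps genes there. Your epithelium may be vulnerable too, with an error of different size or direction.

Map Fgf8 and a marker of the directly adjoining mesenchyme, such as Barx1, in a few embryos each. Use the darkest staining and the thresholds planned for the atlas, because pale specimens could conceal the problem. Hybridise stage-matched sections to confirm that the markers occupy separate layers.

If the mapped boundaries match the sections, keep your protocol for that region. If only the maps overlap, you have detected false overlap, without learning its cause. Measure its depth and regard any overlap up to that depth as unresolved. Then try fluorescent detection, which tightens the chick ridge maps: omit glutaraldehyde, and use peroxidase-linked anti-DIG with Alexa Fluor 568 tyramide, increasing kit volumes for whole embryos.

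With either stain, put a gene on your list once sections show it in the Fgf8-positive epithelium.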